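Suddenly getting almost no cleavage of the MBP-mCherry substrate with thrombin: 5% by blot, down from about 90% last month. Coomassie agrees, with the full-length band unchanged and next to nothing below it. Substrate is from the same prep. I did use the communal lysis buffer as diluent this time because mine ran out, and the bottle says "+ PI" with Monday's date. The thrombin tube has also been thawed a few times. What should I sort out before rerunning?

The "+ PI" buffer is the likely culprit. That almost certainly means protease inhibitors, and most cocktails contain AEBSF or PMSF, which irreversibly inactivate thrombin. PMSF decays within hours in water, but AEBSF and reversible inhibitors such as benzamidine can still be effective days later. A few thaws would rarely take you from 90% to 5%, and since Coomassie agrees, the blot is fine.

Make fresh buffer without inhibitors, using last month's recipe or 20 mM Tris pH 8.0, 150 mM NaCl and 2.5 mM CaCl2. Discard any thrombin dilutions made in the communal buffer. Then run these small digests with about 2 µg of substrate each, at last month's enzyme ratio and temperature:

- Substrate alone in fresh buffer marks the uncut position.
- Current thrombin in fresh buffer should restore cleavage.
- Current thrombin in communal buffer should reproduce the failure.
- New or borrowed thrombin in fresh buffer tests your tube, if you can get some.

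Sample at two hours and at your usual endpoint. Coomassie is enough, with MBP near 42 kDa and mCherry near 27 kDa. Boiling partly splits mCherry at its chromophore, so faint extra bands needn't mean off-target cutting.

If only the communal buffer fails, go ahead with the full digest. If only the new thrombin works, replace your stock. If neither cuts in fresh buffer, check the pH and whether the substrate has aggregated in storage, then spin it hard and try the supernatant overnight at room temperature with about 10 units per mg.

You can probably rescue the substrate from the failed reaction. Desalt or dialyse it into clean buffer and add fresh thrombin, since the original enzyme may be permanently dead. Do the same if any of your substrate stock was diluted in that bottle. While the thrombin is thawed, split it into single-use aliquots in low-binding tubes and store them at -80 °C.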